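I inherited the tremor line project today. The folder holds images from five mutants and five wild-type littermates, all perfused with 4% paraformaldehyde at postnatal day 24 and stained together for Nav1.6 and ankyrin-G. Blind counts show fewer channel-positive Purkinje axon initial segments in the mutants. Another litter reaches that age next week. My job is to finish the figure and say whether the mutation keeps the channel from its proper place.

My first impulse is to count more cells, but that would only measure the same staining more precisely. Paraformaldehyde or a weak antibody can hide channel that is present, and not necessarily equally across genotypes. Blinding cannot fix that. Could I retreat to "reduced Nav1.6"? No, because with better detection both groups might be almost entirely positive.

So next week's litter gets PBS, then 3% glyoxal with 0.75% acetic acid and 20% ethanol at pH 5.0, plus an overnight postfix. I'll try antibodies and dilutions on wild-type sections until nearly every segment lights up, and only then compare genotypes.

I also need an easier landmark, since the granule layer is full of ankyrin-G. I'll co-stain for Kv1.2, check that mutants retain the basket cell pinceau, and score the segment inside each one. Each mouse contributes 100 × positive segments / Kv1.2-identified segments.

I'm changing fixative and antibody together, and how much glyoxal alone helps isn't established. To trace a discrepancy, I'd vary only the fixative. If the gap closes, I'll still need recordings before calling the channels functional.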